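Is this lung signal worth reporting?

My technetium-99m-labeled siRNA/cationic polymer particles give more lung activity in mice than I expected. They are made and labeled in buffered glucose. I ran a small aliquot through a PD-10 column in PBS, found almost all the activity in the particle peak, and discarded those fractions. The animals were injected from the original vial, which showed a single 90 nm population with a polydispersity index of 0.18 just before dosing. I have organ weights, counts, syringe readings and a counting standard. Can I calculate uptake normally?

A quick verdict of "column artifact" would blame a step that your injected particles never went through. It is true that desalting charge-assembled complexes into PBS can create micron-scale aggregates capable of lodging in the lungs. When the eluate is to be injected, you pass it through 0.22 µm PVDF and base the dose on what emerges. Your eluate went into the waste, and the dosing vial had a clean size distribution.

Go ahead with the standard calculation. Subtract background and correct all readings for decay to one reference time. Take injected activity as the full syringe reading minus the residue, also subtracting any dose left at the injection site. Use your standard to convert organ counts into activity. Percent injected dose per gram is then 100 × organ activity ÷ injected activity ÷ organ mass in grams.

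Report the lung value with its variation between animals and the size measured before dosing. Cationic carriers can accumulate in the lungs after interacting with blood, which is part of how the formulation behaves. The counts alone do not show that siRNA entered lung cells.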